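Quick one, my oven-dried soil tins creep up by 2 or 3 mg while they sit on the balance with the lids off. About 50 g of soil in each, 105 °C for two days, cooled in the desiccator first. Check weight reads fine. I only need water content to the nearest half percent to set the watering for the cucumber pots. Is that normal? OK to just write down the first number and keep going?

Yes, that's normal, and it's fine to write down the first stable number and keep going. Oven-dry soil starts taking up moisture from the air as soon as it leaves the desiccator, which is the creep you're seeing.

On 50 g of soil, 3 mg changes the calculated water content by about 0.006 percentage points. It would take about 250 mg to shift it by half a point, so you have roughly an eightyfold margin. Reading to 0.01 g is plenty, and there's no need to redry or reweigh anything you've already done.

For the rest of the batch:

1. Take the tins out one at a time and close the desiccator in between, so the others stay dry.
2. Weigh with the lids on if you'd like a steadier display, provided each lid was also included in that tin's empty and wet weights.
3. Divide the water lost by the dry soil weight, with the tin subtracted, and multiply by 100 to get percent water content.

Differences within and between the cucumber pots will matter far more than this drift. If you're watering to a target weight, remember to allow for the plants as they grow, since their fresh weight otherwise gets counted as soil water.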